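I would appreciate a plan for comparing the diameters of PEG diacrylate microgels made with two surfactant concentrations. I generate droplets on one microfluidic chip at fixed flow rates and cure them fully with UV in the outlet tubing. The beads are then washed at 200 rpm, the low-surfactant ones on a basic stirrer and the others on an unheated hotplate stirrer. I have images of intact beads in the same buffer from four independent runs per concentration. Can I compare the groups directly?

Your beads are fully cured before they reach either stirrer, so their size is already set. Stirrer models matter when stirring breaks up liquid droplets, where matching rpm settings can still leave diameters about a third apart. Yours only wash finished particles, so go ahead with the direct comparison.

Calculate one mean diameter per run, take logs, and apply Welch's t-test to the four values in each group. Exponentiate the difference and its confidence limits to report a size ratio. You need no extra runs with the stirrers swapped.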